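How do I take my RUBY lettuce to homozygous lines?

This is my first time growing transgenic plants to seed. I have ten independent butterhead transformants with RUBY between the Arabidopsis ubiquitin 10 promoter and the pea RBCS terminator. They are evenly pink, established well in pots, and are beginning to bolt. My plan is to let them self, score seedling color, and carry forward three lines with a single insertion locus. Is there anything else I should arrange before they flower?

Your plan is fine, so go ahead and self them.

RUBY lettuce needs special handling when strong expression, as from the lettuce ubiquitin promoter and terminator, turns it uniformly deep red. Those plants can look excellent yet set only 0–50 selfed seeds, apparently through male sterility, and should get wild-type pollen from the first flower. Yours are pink and carry the weaker Arabidopsis promoter with the pea terminator. Such plants generally set seed unaided, so you have no need for pollen donors or hand crosses.

1. Label each plant and cover its flowering stalk with a breathable bag to keep the lines separate.

2. Gather ripe heads about two weeks after they flower. Dry and clean the seed, and count the filled seeds from each parent.

3. Sow about 100 per line and score them as red, pink or green. Both red and pink seedlings are carriers. List patchy ones separately, since they probably reflect silencing.

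4. Compare the pigmented fraction with 1 − (1/4)^k, where k is the number of unlinked insertions. One locus predicts about 25 green seedlings in 100, and two predict about six. To test a 3:1 ratio, sum (observed − expected)^2/expected over the pigmented and green classes. A value above 3.84 rejects it at the 5% level. If there are too many greens, genotype them for a silent transgene.

5. Choose three lines that fit one locus. With this cassette you may see roughly 1:2:1 red, pink and green, which makes the darker seedlings your best candidates for homozygotes.

6. Grow about eight carriers per line and self them. Even if you pick carriers at random, the chance of including no homozygote for a harmless insertion is (2/3)^8, or about 4%.

7. Sow about 25 seeds from each of those plants. Keep the families in which every seedling is pigmented as your homozygous stocks.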